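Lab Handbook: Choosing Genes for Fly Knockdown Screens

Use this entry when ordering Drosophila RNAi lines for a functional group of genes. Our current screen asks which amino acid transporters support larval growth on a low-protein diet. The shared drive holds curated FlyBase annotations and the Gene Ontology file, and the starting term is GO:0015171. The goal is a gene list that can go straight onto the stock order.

1. List the starting term's is_a descendants, because genes enter through them.
2. Check that each contributing term's definition means an amino acid crosses the membrane. Filtering for curated evidence cannot catch wrong links between terms.
3. Remove misplaced terms with their descendants, which inherit the mistake. The 2025-03-16 release includes glutamate-gated ion channels (GO:0004970), which pass inorganic ions. Check our copy, since links change.
4. Select genes directly annotated to the surviving terms, because propagated tables can bring the channels back.
5. Scan the families before ordering, so that no stocks are wasted on glutamate receptors.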